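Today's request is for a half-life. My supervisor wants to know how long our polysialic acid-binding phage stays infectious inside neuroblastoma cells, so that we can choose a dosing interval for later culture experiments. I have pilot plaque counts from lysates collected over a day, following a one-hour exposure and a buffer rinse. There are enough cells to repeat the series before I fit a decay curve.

Those counts include surface phage, so my curve could mostly describe detachment. I need to repeat the series. Acid risks harming cells without clearing them, and protease would leave some phage infectious. After loading, I will displace bound phage with three five-minute changes of medium containing 1 mg/mL polysialic acid at 37 °C, followed by five PBS washes, then start the chase. At each harvest, I will subtract the titer of identically handled, unlysed cells from the lysate titer. I will fit those differences only where the correction is small.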